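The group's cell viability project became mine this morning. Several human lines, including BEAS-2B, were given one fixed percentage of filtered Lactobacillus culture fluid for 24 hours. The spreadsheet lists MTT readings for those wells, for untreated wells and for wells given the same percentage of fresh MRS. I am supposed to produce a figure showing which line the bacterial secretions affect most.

Dividing by the MRS wells is tempting, but are those cells healthy? Some 3% broth can cost BEAS-2B half its signal, whereas H69 takes roughly ten times that. These are tentative guides, so I'll check each line with 100 × (broth − blank)/(untreated − blank).

If any falls well short of 90%, normalising won't save the comparison. I'll rerun supernatant and pH-matched broth in doubling dilutions from 4% to 0.0625%. My figure will show both curves, and compare supernatant viability over broth viability only at doses where every line tolerates the broth.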